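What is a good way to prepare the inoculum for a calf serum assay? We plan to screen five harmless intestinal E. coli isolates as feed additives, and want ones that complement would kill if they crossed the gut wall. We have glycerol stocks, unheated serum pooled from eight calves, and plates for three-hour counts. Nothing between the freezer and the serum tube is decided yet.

**Best answer:** That undecided stretch is the cells' whole recent history. Feeding and surroundings set up states that persist into an assay, however uniform the assay is. Rat visceral fat, for instance, can stop responding to the hormone angiotensin II in a dish if the donor was fasted, probably because a signalling protein runs low.

Your growth medium is the donor's diet, and choosing it for convenience could let an unsuitable isolate pass. Specifically, probiotic E. coli can die in serum after LB yet multiply after glucose minimal medium, for unknown reasons. Cells taken directly from colonized mouse feces resemble the minimal-medium ones, though few strains have been examined. For calves, treat this as a suspicion and test it by splitting each stock.

Grow each isolate at 37°C in both LB and M9 with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂, matching growth phase. Wash twice, dilute to about 10⁶ CFU/mL in PBS with calcium and magnesium, and promptly mix with nine volumes of normal or heat-inactivated serum. Judge each on its higher survival. If the media disagree, prioritize uncultured fecal cells from animals colonized with that isolate alone.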